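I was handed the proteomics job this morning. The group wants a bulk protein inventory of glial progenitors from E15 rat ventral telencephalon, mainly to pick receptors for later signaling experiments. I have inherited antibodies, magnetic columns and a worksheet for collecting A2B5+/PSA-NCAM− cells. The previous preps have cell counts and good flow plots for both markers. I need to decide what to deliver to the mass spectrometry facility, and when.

Ordinarily I would freeze the sorted pellet, but in embryonic telencephalon those markers also capture postmitotic neurons. I could end up cataloging their receptors. Dorsally, neurons outnumber the other selected cells by nearly four to one, and extra columns retain them. I cannot borrow that ratio for ventral tissue, so I will start with a βIII-tubulin stain. If it is clean, I can submit fresh cells.

Otherwise I need about seven days of culture, which also works for ventral cells. I will coat dishes with fibronectin/laminin and feed with serum-free DMEM/F12, N2-type supplements and bFGF at 10 ng/mL. Neurons stick poorly and die off in that medium, so two passages, with floaters discarded, should clear them.

I want no βIII-tubulin+ cells in 300 on a matched coverslip before harvesting, and I will consider another passage if any remain. Spare wells will test for glial-only differentiation. All replicates get the same schedule and a thorough rinse. Culture could change receptor abundance, so my report must say these cells were expanded.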